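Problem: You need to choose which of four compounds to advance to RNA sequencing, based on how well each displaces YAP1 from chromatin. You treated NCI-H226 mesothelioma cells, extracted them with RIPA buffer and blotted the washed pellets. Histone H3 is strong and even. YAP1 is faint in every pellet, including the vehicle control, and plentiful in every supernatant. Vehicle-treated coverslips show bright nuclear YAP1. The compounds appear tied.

The usual approach is to rank by pellet YAP1 divided by H3, but RIPA can strip YAP1 from chromatin while histones stay put. An already emptied control leaves no room to detect displacement. Ordinary fractionation checked by imaging suits nuclear-versus-cytoplasmic questions. For this ranking, crosslink before lysis with cleavable dithiobis(succinimidyl propionate), or DSP.

For each 10 cm dish, withhold reducing agents until step 6:

1. Rinse off the medium, whose amines consume DSP. Add 6 mL PBS with 1 mM DSP, freshly diluted from DMSO, for 30 minutes at room temperature.
2. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0. Rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase. This removes most background protein while crosslinked YAP1 remains.
4. Spin at 15,000 × g for 10 minutes at 4°C.
5. Rinse the pellet five times with 400 µL PBS, because guanidine precipitates SDS. Resuspend in PBS and spin at 10,000 × g for 2 minutes.
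6. Sonicate briefly in LDS sample buffer with DTT, heat at 70°C for 10 minutes and blot equal cell equivalents.

Rank compounds across replicates only once vehicle pellets retain YAP1 and are depleted of actin. Insolubility alone does not prove binding, so confirm your choice by comparing the YAP1 that micrococcal nuclease releases from unreduced pellets.

Washout varies between labs for unknown reasons, so check yours with a dish lacking DSP and matched immunofluorescence. Support for the method is mainly qualitative, and small differences should not decide which compound advances.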